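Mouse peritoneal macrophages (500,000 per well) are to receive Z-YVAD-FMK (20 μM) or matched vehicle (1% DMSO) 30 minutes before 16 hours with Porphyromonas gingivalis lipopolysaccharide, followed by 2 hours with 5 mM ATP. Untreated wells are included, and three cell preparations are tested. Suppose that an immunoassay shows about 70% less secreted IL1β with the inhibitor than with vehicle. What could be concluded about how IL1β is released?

Let's draw the two steps. Lipopolysaccharide induces pro-IL1β, and ATP then opens P2X7, causing potassium efflux, NLRP3 assembly and caspase-1 activation. Caspase-1 cleaves both pro-IL1β and gasdermin D, whose pores let the cytokine out. Z-YVAD-FMK preferentially and irreversibly inhibits caspase-1, so a large fall is what we would expect.

Could we simply be killing the cells over 18.5 hours? We would need to lose something like 70% of the productive cells beyond any loss from the vehicle. Macrophages generally tolerate 20 μM of this inhibitor, and the 1% DMSO is matched. Broad caspase inhibition with lipopolysaccharide can cause necroptosis, but that depends on blocking caspase-8, which YVAD does much less effectively. Toxicity is therefore an unlikely explanation for an effect this large.

We should also ask about selectivity, since the inhibitor is present throughout priming and these peptide fluoromethyl ketones can hit other proteases, including cathepsins. To change our reading, such effects would have to account for most of the fall, for example by sharply reducing pro-IL1β synthesis. That synthesis is driven by Toll-like receptors and does not require caspase-1, whereas ATP-triggered maturation strongly does. An off-target contribution is possible, but the intended target is much the likelier cause.

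Then we have the readout. The immunoassay usually favours mature IL1β but may detect some precursor, and caspase-1 controls both cleavage and exit. We therefore cannot divide the reduction between those two steps.

We can conclude that most IL1β secretion under these conditions depends on YVAD-sensitive activity, most likely caspase-1, consistent with canonical inflammasome activation. The remaining 30% does not establish a separate pathway, since incomplete inhibition or leaked precursor could explain it. Showing the physical route of release, whether pores or lysis, would take further measurements.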